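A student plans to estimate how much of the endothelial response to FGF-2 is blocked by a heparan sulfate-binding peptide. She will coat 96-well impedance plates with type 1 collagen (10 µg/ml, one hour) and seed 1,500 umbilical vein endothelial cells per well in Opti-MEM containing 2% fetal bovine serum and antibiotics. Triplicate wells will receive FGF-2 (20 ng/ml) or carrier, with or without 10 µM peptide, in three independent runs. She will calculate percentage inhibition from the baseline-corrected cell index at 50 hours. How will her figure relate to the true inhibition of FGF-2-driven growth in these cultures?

Attached cells impede current between the electrodes in each well, so the cell index rises with coverage. In a sparse culture followed for two days, it is a reasonable proxy for growth, although spreading and adhesion also contribute. Starting with 1,500 cells leaves room for growth before confluence.

Growth factors in the serum could support some proliferation on their own. However, all four groups receive the same serum, so the carrier wells measure that background and the peptide-only wells measure any effect of the peptide on it. Serum would spoil the comparison if it drove growth so strongly that FGF-2 added little. At 2%, it mainly maintains these cells, leaving ample room for a response to 20 ng/ml FGF-2.

Her figure should therefore be a fair estimate of the true inhibition, within experimental scatter. For each run, she should calculate the FGF-2 response with peptide (FGF-2 plus peptide, minus peptide alone) and without it (FGF-2 minus carrier). Percentage inhibition is 100 × (1 − response with peptide / response without peptide), reported as the mean and spread of the three runs.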